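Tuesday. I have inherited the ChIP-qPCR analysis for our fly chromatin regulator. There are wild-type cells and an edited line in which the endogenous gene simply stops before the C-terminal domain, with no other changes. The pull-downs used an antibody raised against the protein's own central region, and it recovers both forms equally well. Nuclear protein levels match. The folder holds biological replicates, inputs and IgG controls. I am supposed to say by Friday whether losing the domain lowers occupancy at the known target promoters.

My first question is whether anything besides the deletion could handicap the short form. If these were GFP fusions, I would worry. GFP can get in the way of a backup DNA-binding surface, which costs the whole protein little but leaves a truncation with nothing to grip by. Matching nuclear levels would not reassure me, and I would want both forms tagged at the other end or left bare.

Here, though, both come from the endogenous gene with nothing attached, and the antibody sees a region they share. With no tag, there is no tag interference to control for. I also have no short synthetic probe whose length could skew things, since binding took place on chromosomes.

So I will do the ordinary analysis. I will calculate percent input at each promoter, check it against IgG, and compare the lines across biological replicates. If the signal falls, I will write that the domain contributes to occupancy at those sites. I will leave direct DNA contact open, because ChIP cannot distinguish it from recruitment by a partner.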